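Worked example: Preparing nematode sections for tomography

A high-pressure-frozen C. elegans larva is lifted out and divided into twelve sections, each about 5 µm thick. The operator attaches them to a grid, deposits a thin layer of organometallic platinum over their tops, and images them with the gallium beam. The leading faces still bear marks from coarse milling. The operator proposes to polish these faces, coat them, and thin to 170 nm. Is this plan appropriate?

The smoothness of a milled face depends on the surface through which the beam enters. An unprotected section top appears to seed grooves even at low current, so the subsequent coating develops gaps and the lamella develops curtains. Here the tops received platinum after sectioning, and that cause is absent.

The plan therefore stands. The operator polishes at 1 nA, coats the faces for about a minute, and thins. Because laboratories report inconsistent outcomes, anyone following this routine should confirm by cryo-TEM that the front platinum layer is continuous.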